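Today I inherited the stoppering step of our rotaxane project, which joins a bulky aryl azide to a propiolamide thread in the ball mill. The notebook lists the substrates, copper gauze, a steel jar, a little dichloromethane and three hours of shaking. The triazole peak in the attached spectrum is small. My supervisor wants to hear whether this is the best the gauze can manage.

I see no reductant listed. I would have been tempted to skip it too, since the copper starts as metal, yet sodium ascorbate can help gauze considerably. Three hours is also early for such bulky partners. Changing both could multiply the yield several times, so I can't call this a ceiling. Tomorrow I'll set up matched jars at 30 Hz, giving one a single equivalent of ascorbate. Internal-standard NMR at 3, 6 and 8 h will tell me whether to mill longer still. Precedent is narrow, so that comparison will decide my answer.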